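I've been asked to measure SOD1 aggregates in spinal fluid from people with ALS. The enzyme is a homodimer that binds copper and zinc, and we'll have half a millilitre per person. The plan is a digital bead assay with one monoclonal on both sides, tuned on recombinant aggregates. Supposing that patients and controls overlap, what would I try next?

This design treats anything with two matching sites as abnormal, yet the normal molecule has two. When a healthy structure meets an assay's definition of damage, it can add signal to everyone and bury a small real difference. More amplification would just raise both.

Native SOD1 dimers could thus inflate my controls, and I might wrongly decide that patients have no excess aggregates. That is the probable explanation for the failure of same-antibody pairs with plasma p53. Here it remains a suspicion, though controls well above the blank would strengthen it.

So I'd change the detector first, to one whose epitope is exposed only when SOD1 unfolds, while capturing through a site available in every conformation. I'd compare old and new detectors on at least ten patients and ten identically collected controls. If I'm right, controls should fall towards the blank and the groups should part. I'd choose on that, even if recombinant aggregates favour the old pair.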